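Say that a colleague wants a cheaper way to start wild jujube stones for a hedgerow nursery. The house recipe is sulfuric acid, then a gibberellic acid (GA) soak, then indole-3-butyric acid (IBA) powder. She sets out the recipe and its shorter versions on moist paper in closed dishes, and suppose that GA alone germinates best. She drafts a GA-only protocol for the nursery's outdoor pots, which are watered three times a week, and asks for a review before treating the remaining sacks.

Counts like hers come from stones lying on constantly moist paper, under a lid, with nothing draining away. The nursery's seedlings must instead emerge from soil that is watered, drains and is exposed to the weather. In stony seed, those settings can rank pretreatments in opposite orders. A component that lowers germination in a dish can be part of a combination that yields several times as many seedlings outdoors. Whether jujube does this is unknown, so her draft needs a direct comparison before it removes two steps.

1. Draw the test stones from the sacks that will be sown, so that the answer applies to this lot in its present condition.
2. Prepare four treatments: untreated, GA alone, acid plus GA, and the full recipe. Keeping the full recipe in, however poor it looks in dishes, is essential.
3. Use the nursery's own jujube doses. Apply acid first, then neutralize, wash and dry. Soak in GA next, dry again, and add powder last. Acid would destroy hormones applied earlier, and soaking would wash off the powder.
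4. Start every treatment on the same day in both dishes and production pots, with about 70 stones per treatment in each setting. A shared start keeps storage time from being confused with the setting.
5. Give the pots the real crop's soil, outdoor position and watering. This matters most, since these are the conditions the protocol has to work in.
6. Count emergence for at least two months, and longer if seedlings are still appearing. Divide seedlings by stones sown for each group.

If acid plus GA matches the full recipe in pots, she can omit IBA. If GA alone matches it, she can omit the acid too. If both settings give the same ranking, dishes will do for this lot. If they disagree, she should write the protocol from the pot counts.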